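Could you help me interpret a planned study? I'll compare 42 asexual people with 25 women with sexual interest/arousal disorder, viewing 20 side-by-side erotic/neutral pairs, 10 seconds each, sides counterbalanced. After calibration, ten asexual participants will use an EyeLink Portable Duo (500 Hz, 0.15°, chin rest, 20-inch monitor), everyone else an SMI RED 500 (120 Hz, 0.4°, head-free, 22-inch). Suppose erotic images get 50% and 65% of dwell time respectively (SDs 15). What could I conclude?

The measure is the share of looking time given to each of two large images. With the supposed values, the groups differ by 15 percentage points, with a standard error of about 3.8 and a 95% confidence interval of roughly 7 to 23 points. That is a difference of one standard deviation.

The equipment deserves a check because only asexual participants use the EyeLink. However, accuracies of 0.15° and 0.4° are both tiny relative to images spanning many degrees, and either sampling rate easily captures dwell over ten seconds. Head-free tracking may lose more samples, but expressing dwell as a share of valid time on the images largely cancels that loss, while counterbalancing handles sideways bias. The small difference in monitor size should affect both images alike. Moreover, only ten of the 42 use this setup, so it would have to shift their scores by about 63 points to create the whole gap. Even a five-point device effect would move the group mean by only about one point.

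Group composition could also matter if the asexual sample includes men or nonbinary people, since responses to particular erotic images can vary with gender. Those participants would have to look at the erotic images far less than the asexual women to explain the gap, and nothing given suggests that. A women-only comparison would address it directly.

The result would support the conclusion that women with sexual interest/arousal disorder preferentially look at erotic images, whereas asexual participants show no average preference (50%, with an interval of roughly 45 to 55%). The tracker difference does not undermine this, and repeating the comparison with the 32 asexual participants on the SMI should give much the same answer. This is a group difference in visual attention, with too much overlap to classify individuals.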